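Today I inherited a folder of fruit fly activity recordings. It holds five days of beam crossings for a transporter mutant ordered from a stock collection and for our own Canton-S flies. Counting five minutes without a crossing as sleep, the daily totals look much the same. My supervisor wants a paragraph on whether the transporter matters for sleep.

Most people would start with a t-test on daily sleep. But these stocks have separate histories, so I would be testing all their genetic differences at once, including any suppressor.

I remember that the stock-center worm mutant ceh-17(np1) harbors fln-2(ot611). Its lethargus totals look normal until outcrossing removes that and other variants, yet sleep tracks prior activity poorly in both backgrounds. Whether anything similar affects my flies is unknown, and crossing is how I can find out.

I will confirm the mutation by PCR and backcross to our Canton-S for at least five generations, using carrier females because males lack meiotic recombination. Then I will monitor the original stock, backcrossed homozygotes and controls together, comparing totals, bout lengths and waking activity.

I will also test whether genotype changes the slope of sleep duration against preceding wake duration, allowing for repeated bouts per fly. I must first see whether control flies show that relationship at all.

Today's paragraph will say that the stocks sleep similar amounts and that the transporter's role remains open.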